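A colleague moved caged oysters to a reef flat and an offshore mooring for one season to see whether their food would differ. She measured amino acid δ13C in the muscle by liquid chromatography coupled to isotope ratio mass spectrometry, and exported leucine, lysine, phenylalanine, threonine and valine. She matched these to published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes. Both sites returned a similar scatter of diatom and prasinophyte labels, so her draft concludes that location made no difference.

The conclusion is premature because the export lacks isoleucine. On these five amino acids, cultured diatoms and prasinophytes overlap, so oysters eating different algae could receive the same jumble of labels. The identity of the missing compound matters: with lysine absent instead, all four groups remain distinct.

She should first test the cultures alone. Subtract each culture's mean across all six amino acids from its values, drop one redundant column, and run linear discriminant analysis with leave-one-out validation. Repeat from the raw values with her five, then compare how often diatoms and prasinophytes are mistaken for each other. The overlap is known from just one library, which makes this check necessary.

If the pair merges, she should recover isoleucine from the chromatograms, provided it is cleanly resolved, or remeasure it. The oysters must then be centred over the same panel as the cultures. Otherwise she can pool the two algae and compare individual centred amino acids between sites. Her current labels cannot show that the diets were alike.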